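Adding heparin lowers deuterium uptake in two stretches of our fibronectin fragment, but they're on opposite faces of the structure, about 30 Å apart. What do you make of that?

My best bet is that one stretch binds heparin and the other is stabilized indirectly, but there are three reasonable explanations:

1. Binding tightens the fold elsewhere. The patch richer in lysine and arginine is probably the contact.
2. Both bind heparin. Thirty angstroms is roughly seven or eight sugars, although wrapping around requires more, and separate chains could also bind.
3. Heparin promotes oligomerization, burying a second surface.

Repeat with a short heparin, around a hexamer or octamer, at comparable occupancy. Losing one footprint favors bridging or oligomerization, which SEC-MALS can distinguish. If both persist, mutate basic residues in each patch separately and confirm folding. Losing both footprints through one mutation suggests coupling, while losing only the local one suggests independent sites.

With full-length heparin, also titrate up from about five proteins per chain, since protection appearing only with more heparin may be indirect. This may not hold for every protein, so check against the mutants.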